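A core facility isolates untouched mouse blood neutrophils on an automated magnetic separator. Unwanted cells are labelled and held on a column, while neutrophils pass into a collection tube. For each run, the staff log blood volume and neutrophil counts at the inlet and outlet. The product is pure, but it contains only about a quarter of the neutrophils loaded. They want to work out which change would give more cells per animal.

Let N be the starting neutrophils per mL, and let r be the recovery of free neutrophils. In mouse blood, a fraction f carries bound platelets and is probably retained with the unwanted cells. If all such aggregates are lost, yield is Y = N × r × (1 − f), whether the magnet is manual or automated.

Slow centrifugation removes free platelets and leaves f unchanged. Mobilizing drugs raise N but alter the population and leave the loss in place. To reduce f, remove platelets before blood is drawn. The greatest gain is then 1/(1 − f), so if half the neutrophils carry platelets, yield could double.

This model is simplified and the supporting evidence is limited, so test it. Estimate f as the CD41-positive share of Ly6G-positive events. If it is substantial, obtain ethics approval and inject about 2 µg/g of anti-GPIbα intravenously, several hours to a day before bleeding. Verify by CD41 that platelets fall by over 90%. Compare Y/N against isotype-treated controls, because this ratio cancels any change in N. Keep the treatment if it rises without activating the cells.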